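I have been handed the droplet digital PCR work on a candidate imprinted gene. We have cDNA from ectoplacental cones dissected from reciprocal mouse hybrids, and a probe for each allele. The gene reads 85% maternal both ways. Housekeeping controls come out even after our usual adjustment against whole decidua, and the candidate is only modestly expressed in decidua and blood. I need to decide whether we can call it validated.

Droplets count alleles precisely, but they cannot tell me whose cells made the RNA. The cone invades the uterus, so the maternal cells stuck to it are its immediate neighbors. Their particular transcripts would be heavily diluted in a whole-decidua homogenate. That means the adjustment could balance my housekeeping genes and barely touch the candidate.

What would it take to get 85% without imprinting? Maternal share equals (1 + f)/2, where f is the fraction of this transcript made by the mother. I need f = 0.7, which a few strongly expressing cells could supply. Swapping the parents would reproduce it, and so would running more droplets.

I will first hybridize a probe to intact implantation sites and look at the maternal cells lining the cone. If they stain, I cannot interpret the ratio, whether or not the cone stains too. Then I will run the same allele assay on trophoblast cultured from blastocysts of each cross. Until that is done, my entry reads: "Maternal excess in dissected cones; trophoblast allele usage unknown."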